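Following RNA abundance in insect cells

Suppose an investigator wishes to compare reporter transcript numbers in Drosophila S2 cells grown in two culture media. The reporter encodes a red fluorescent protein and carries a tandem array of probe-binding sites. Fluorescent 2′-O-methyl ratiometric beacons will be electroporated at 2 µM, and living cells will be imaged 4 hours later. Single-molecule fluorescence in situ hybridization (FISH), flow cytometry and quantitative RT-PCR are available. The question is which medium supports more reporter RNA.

The detail that matters is that the probe will spend hours inside cells that are still making and degrading its target. In human HT1080 cells with a 96-site GFP reporter, electroporating 1.6–4.8 µM beacon raises reporter mRNA and protein at 24 hours. A comparable reporter in Chinese hamster ovary cells shows no rise, although its vector and pulse settings also differ. Insect cells could go either way. If they respond by the time of imaging, the comparison will partly reflect the probe, and the effect need not be equal in both media.

Begin with detection. Load a series spanning 0.05–4.8 µM, fix after 5 hours and perform FISH against the coding region. Match spots in three dimensions and calculate two fractions, matched spots over all FISH spots and matched spots over all beacon spots. Two-color FISH on the same transcript shows what good agreement looks like, which is about three-quarters for the HT1080 reporter. Select the lowest dose at which matching stops improving.

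It is tempting to finish there, but two stains of one RNA pool cannot show whether that pool has grown. The decisive control is a sample electroporated without probe. In each medium, prepare triplicates with no probe, the selected dose and 4.8 µM, all under identical delivery settings. Measure reporter mRNA by quantitative RT-PCR at 4 and 24 hours. Flow cytometry of the red protein is a useful supplement, though protein trails RNA.

Follow any increase with a non-targeting probe at the same concentration. Persistence of the increase suggests a general effect of probe, whereas its loss suggests that binding is involved.

When expression is unchanged, or rises only at 4.8 µM, compare the media at the selected dose. When the selected dose raises expression, reduce it and repeat both assessments. When no dose passes both, compare the media by FISH in cells that have received no beacon.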